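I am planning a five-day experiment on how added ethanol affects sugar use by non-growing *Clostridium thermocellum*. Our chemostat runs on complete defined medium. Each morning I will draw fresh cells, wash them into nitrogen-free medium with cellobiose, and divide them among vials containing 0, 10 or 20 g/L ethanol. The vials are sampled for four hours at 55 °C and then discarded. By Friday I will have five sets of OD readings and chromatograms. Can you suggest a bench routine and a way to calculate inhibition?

Your nitrogen-free suspensions suit this question. What matters is how long any one batch of cells goes without nitrogen. After about a day, *C. thermocellum* tends to stop fermenting despite having sugar left, and longer incubations are better done with urea present and sulfur restricted. Although your work fills a week, each batch comes fresh from complete medium and spends just four hours in the assay. You can keep the design.

1. Confirm each morning that the chemostat density is stable, so that the starting cells are comparable.
2. Wash the cells without exposing them to oxygen, and make one suspension in your nitrogen-free medium. Leave its reductant and sulfur content alone.
3. Dispense it into tightly sealed vials, adding ethanol and anoxic water to equal final volumes. Include a vial lacking cellobiose to show what the cells make from their glycogen reserves.
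4. Bring the vials to temperature, start them with cellobiose, and sample immediately and then hourly. Check that the OD does not climb.
5. Quantify cellobiose, glucose, acetate, lactate and ethanol. Small gains in ethanol will be hard to resolve against your additions, so base the comparison on sugar.
6. Subtract half the moles of glucose released from the moles of cellobiose consumed. Take particular care here, because added ethanol increases glucose release, and cellobiose disappearance alone could conceal some inhibition.
7. Express that fermented cellobiose per liter, and divide by biomass concentration and interval length. Keep the first and last two hours separate in case the rate drifts.
8. For each interval, calculate percent inhibition as 100 × (1 − rate with ethanol ÷ rate without ethanol), using the control from the same morning.

Summarize the five daily values at each dose with a mean and confidence interval, and present them as the short-term response of cells deprived of nitrogen.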